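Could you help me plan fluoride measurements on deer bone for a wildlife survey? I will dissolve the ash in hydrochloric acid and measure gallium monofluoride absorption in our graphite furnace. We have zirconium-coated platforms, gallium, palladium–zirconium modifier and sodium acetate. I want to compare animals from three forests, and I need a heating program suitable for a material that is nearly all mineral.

The natural first move with bone is to vaporize hot, say at 1600 °C. Start at about 1300 °C instead. GaF absorption is already declining above roughly 1200 °C, while calcium and phosphate interfere more at the hotter setting. For simple solutions with 0.1 mg/L fluoride, the loss from 200 mg/L calcium goes from negligible at 1300 °C to around a fifth at 1600 °C. Separately, the excess from phosphate at 400 mg/L phosphorus grows from around 20% to around 50%.

Here is how I would proceed.

1. Load gallium and your palladium–zirconium modifier onto the coated platform, take it to 1100 °C, and allow it to cool.
2. Add digest diluted toward 0.1 mg/L fluoride, together with sodium acetate and further gallium.
3. Use 500 °C for pyrolysis and 1300 °C for vaporization.
4. Quantify by standard addition, spiking equal portions with increasing fluoride and extrapolating to zero signal. This handles remaining sensitivity changes, including suppression by your acid.
5. View the spectrum near 211.248 nm for phosphate features.
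6. Before the survey, measure replicate fluoride recoveries at 1300 °C and any hotter setting you still favor, each against an acid-matched standard at that temperature. Use your digests' calcium and phosphate levels, in separate solutions, because together one error can hide the other.

You may ask whether this is bound to work for bone. The advantage of cooler vaporization is dependable in the simple solutions I described, but how far it carries to bone's mixed mineral load isn't established. That makes this a program to try, with step 6 as its check. Phosphate also keeps some upward bias at 1300 °C, and spiking cannot undo spectral overlap, so keep step 5 in your routine.

Enter 1300 °C in the program and make up the recovery solutions first.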